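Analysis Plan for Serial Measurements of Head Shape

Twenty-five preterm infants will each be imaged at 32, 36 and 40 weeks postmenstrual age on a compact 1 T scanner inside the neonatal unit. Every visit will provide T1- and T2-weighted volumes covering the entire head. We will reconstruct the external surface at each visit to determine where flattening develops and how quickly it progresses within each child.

Surfaces will come from T1 alone at every visit, because adding T2 to Betsurf can approximately double scalp error, and the disadvantage persists at term. We will select the intensity cutoff maximising w0 × w1 × (m0 − m1)², with w the voxel fraction and m the mean on either side, then fill in three planes and extract the boundary. This should limit large local errors that could mimic flattening. As support across scanners is lacking, manual tracings will be used to compare it with T1-only Betsurf, prioritising 95th-percentile and maximum distances when means are similar.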